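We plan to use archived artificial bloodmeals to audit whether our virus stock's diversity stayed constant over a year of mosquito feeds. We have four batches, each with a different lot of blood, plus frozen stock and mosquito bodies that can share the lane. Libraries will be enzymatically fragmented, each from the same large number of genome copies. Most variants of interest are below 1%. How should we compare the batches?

The usual worry is that scarce template makes rare variants come and go by chance, but your large, equal inputs address that.

What concerns me is that a diversity score adds up small disagreements over a great many observations, whatever their origin. When real exceptions are scarce, a little background variation can produce most of the apparent ones. Crystallographers see this when searching for bound molecules by comparing each crystal with the average: flexible loops differ too, and generate hits even in crystals given only solvent.

Your unvarying genome positions could generate hits in a comparable way. If one batch suffers more chemical damage, it will look more diverse, and you could reject perfectly comparable feeds because the stock seems to have changed.

Specifically, bloodmeal RNA can have a batch-dependent surplus of low-frequency G>U. Oxidation in blood is the probable cause, though the evidence is thin, and it occurs without acoustic shearing. Quality and strand filters can pass these calls, while a 2% cutoff would discard your real variants.

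Sequence the stock and some bodies alongside the meals, and call each separately at matched depth. For all twelve substitutions X>Y, divide the Y bases seen at consensus X sites by total depth at those sites, keeping G>U distinct from C>A. Then calculate diversity with and without G>U in every sample. If damage explains an outlying batch, removing G>U should bring it closer to the others and to the stock.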